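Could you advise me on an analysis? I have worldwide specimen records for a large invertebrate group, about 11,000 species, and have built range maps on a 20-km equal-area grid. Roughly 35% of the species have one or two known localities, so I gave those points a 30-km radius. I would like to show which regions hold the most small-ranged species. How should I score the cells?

Keep all species and sum 1/(range area + c) per cell, starting at c = 60,000 km². Your circles probably understate many ranges, so plain inverse area would make hotspots of collecting localities. A circle-sized correction is too weak, because c must approach plausible true ranges, around twenty circles.

That figure is an unvalidated starting point. Compare the highest-scoring tenth of land using 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Select the smallest constant that suppresses most isolated flecks while preserving well-known small centers, and say which regions hinge on it.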